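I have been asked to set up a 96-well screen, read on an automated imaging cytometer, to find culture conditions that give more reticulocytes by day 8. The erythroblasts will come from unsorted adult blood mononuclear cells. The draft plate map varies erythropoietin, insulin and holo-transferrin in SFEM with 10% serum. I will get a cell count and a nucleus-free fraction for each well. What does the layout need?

Running this map could crown a winner while missing a large gain, because every well shares one base. In dishes, SFEM leaves these cells about a quarter enucleated on day 8, even with serum. Human plasma-like medium (HPLM) gets over half, with more cells. I should check that this carries over to small wells.

I'll duplicate the conditions in HPLM, using one cell batch with identical density and feeding, and rank wells by cell count times enucleated fraction. If HPLM wins across donors, I'll build the screen on it.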